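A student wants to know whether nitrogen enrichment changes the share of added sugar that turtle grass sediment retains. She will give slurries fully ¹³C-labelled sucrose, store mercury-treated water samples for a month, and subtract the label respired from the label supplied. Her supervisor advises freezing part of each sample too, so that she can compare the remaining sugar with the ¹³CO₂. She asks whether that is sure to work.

**1. What could happen without the frozen portions?**

Samples from such slurries sometimes show signs of metabolic activity despite what should be plenty of mercuric chloride. Any sugar respired during storage would be assigned to the incubation, making retention look too low.

**2. Will the advice work?**

Yes, it will expose vials holding measurably more inorganic label than sugar consumption could supply. It cannot catch every failure, because carbon diverted into cells and products leaves slack in the balance. Researchers have used it, but have not evaluated it side by side with poisoning only.

**3. What should she do?**

From each 5 ml sample, including the initial one, she should promptly freeze 2 ml at −20 °C for GC–MS. The other 3 ml goes into a gas-tight vial under nitrogen with 50 µl of saturated mercuric chloride, with addition and mixing confirmed. She should also check poisoned, then labelled, slurry water for a month's ¹³CO₂ gain against fresh, poisoned sterile and unpoisoned controls. Before calculating retention, she should remove and report vials whose inorganic ¹³C above background surpasses twelve times the moles of sucrose lost from the same volume, allowing for measurement error.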